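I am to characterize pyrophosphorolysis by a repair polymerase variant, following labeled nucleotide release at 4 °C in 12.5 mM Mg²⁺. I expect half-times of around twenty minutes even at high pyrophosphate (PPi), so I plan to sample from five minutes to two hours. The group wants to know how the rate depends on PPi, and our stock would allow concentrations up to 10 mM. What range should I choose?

Going past the roughly 5 mM solubility limit of Mg-PPi works with T7 polymerase E514Cou at 4 °C, where adding magnesium last starts a reaction that takes seconds and can be sampled before clouding. My first sample comes at five minutes, whereas clouding takes something like half a minute. Changing the mixing order won't buy me two hours, and at 10 mM I would be following a reaction with an uncertain amount of dissolved substrate. I'll titrate below the solubility limit as usual, using mixtures that stay clear throughout the run.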